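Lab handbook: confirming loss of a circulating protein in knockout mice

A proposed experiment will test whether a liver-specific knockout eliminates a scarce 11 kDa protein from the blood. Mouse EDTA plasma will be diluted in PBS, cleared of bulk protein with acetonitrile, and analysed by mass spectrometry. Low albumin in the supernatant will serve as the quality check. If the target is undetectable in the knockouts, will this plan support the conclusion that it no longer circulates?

It will not, because albumin removal does not establish target recovery. In human serum diluted twentyfold, water with 60–65% acetonitrile removes most abundant protein and mostly retains small markers, but PBS drives the markers out too. For mouse plasma, treat this as a risk and test it as follows.

1. Spike plasma with intact target, so that a known amount passes through the precipitation.
2. Mix 10 µL with 70 µL of water, and prepare a matching tube with PBS. The pair isolates the effect of the diluent.
3. Add 120 µL of acetonitrile to each. This gives 60%, the starting point borrowed from serum.
4. Incubate for 1 hour at 20 °C and spin at 12,000 × g for 10 minutes to separate the fractions.
5. Redissolve dried supernatants and pellets in the same buffer, then measure target and albumin. The pellets reveal where missing target went.
6. Keep PBS only if it performs as well as water on both. If both lose target, try 45–70% acetonitrile in water.

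Run knockouts beside wild-type controls with the validated preparation, and report loss only if the controls show the protein clearly.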